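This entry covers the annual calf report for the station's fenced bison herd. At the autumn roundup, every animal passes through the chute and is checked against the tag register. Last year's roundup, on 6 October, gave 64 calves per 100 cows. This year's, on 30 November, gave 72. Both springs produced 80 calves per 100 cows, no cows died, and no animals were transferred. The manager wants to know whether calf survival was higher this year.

1. Confirm how animals were counted. Field ratios can rise through autumn if mothers and calves are overlooked early, but here every animal passes through the chute, so no detection adjustment is needed.
2. Divide each autumn ratio by its spring value, because only calf deaths changed it. Survival was 64/80, or 80%, last year and 72/80, or 90%, this year.
3. Report higher survival this year, giving both dates. The improvement is conservative, since this year's calves had longer to die and a complete count leaves none hidden to appear later.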